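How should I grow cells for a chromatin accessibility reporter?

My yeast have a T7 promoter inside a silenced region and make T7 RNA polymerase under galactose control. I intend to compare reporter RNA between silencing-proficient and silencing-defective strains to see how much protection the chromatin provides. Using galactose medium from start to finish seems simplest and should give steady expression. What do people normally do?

Grow the cells in 2% raffinose, add galactose to 2% at mid-log phase, and make your comparison early. Avoid galactose even on the plates beforehand. Silenced chromatin initially holds off T7 polymerase very effectively, but transcription creeps up as exposure continues. With galactose present throughout, you might see only two- or threefold repression where a short induction would show a hundredfold or more.

Take RNA just before induction, then at 30 minutes and 1, 2, 4 and 8 hours, diluting to keep the cultures growing. Quantify it by RT-qPCR with random primers. Fold repression is the defective strain's reporter/reference ratio divided by the proficient strain's ratio. Verify comparable polymerase levels by western blot, and run strains without the enzyme to measure background.

Pick a time when the defective strain gives plenty of signal and the proficient one has barely moved, and always state it. That will probably be around two hours, although the guidance rests on HMR with a multicopy polymerase plasmid, so let your own pilot decide. Save continuous induction for questions about long-term escape.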